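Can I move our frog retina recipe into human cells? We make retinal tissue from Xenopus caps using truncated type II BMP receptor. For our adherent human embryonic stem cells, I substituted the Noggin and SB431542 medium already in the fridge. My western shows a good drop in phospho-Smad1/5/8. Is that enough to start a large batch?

A phospho-Smad1/5/8 blot says nothing about Activin/Nodal. In caps, that receptor can suppress Smad2 while only partly blocking BMP, and losing both favors retina. In your cells, sustained dual blockade can instead repress eye-field genes, and even four days of SB431542 may hurt. Reports vary, so first compare eye-field expression and retina formation with and without SB431542. For the BMP-only arm, titrate Noggin against both phospho-Smads, normalizing to loading and then to untreated cells. Stop before phospho-Smad2 drops below control variation, accepting that no effective dose may qualify.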